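Dear Mara,

A crystallographer who fuses a peptide to the phosphate-recognizing protein 14-3-3 naturally assumes that the peptide fills its groove. Yet the linker can sit there backwards, probably because the enzyme supplied to phosphorylate the peptide also modifies the linker. A blurry map looks convincing either way. Reactive steps can reach unintended groups and make passable impostors.

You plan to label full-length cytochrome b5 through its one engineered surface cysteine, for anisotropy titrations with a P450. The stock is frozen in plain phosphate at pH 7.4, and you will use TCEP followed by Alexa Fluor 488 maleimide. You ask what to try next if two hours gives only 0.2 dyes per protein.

Your maleimide corresponds to the enzyme, lysines to the linker, and your titration to the map. Push the reaction overnight and dye will accumulate on amines. That probe can still report binding, so you would overestimate cysteine labeling.

The analogy cannot tell you why labeling stalls. Engineered b5 cysteines can form disulfide dimers that resist TCEP, for unknown reasons. Try 10 mM DTT for 30 minutes at room temperature, and confirm on a nonreducing gel that the double-mass band disappears. Desalt thoroughly, then label at once with fivefold dye for two hours. Before titrating, map tryptic peptides by tandem mass spectrometry, and accept the batch only if the cysteine alone carries dye.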